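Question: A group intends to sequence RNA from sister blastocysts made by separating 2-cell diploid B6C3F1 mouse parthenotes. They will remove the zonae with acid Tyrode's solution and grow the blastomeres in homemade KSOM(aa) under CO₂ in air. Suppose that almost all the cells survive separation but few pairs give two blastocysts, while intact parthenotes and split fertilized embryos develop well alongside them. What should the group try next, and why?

Model answer: The disappointing group is the only one exposed to two interventions together. Controls that receive one apiece show that each is tolerable under the chosen conditions. They cannot certify those conditions for the combination, whose requirements may differ.

The intact parthenotes therefore vouch for activation, and the fertilized halves for the splitting procedure, but neither clears the medium for parthenote halves. If the group believed otherwise, it might spend weeks refining its pipetting, or abandon a feasible project as biologically impossible.

Logic alone does not identify which condition to change. Experience does, though it is limited to one laboratory: separated blastomeres of mouse parthenotes can mostly fail in KSOM(aa) that supports both controls, whereas commercial single-step human IVF media yield usable pairs. The cause has not been identified, so there is no particular supplement to recommend.

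The next experiment should change the medium and leave the handling alone. The group should allocate about 25 split parthenotes each to SAGE 1-Step and G-TL, from common activation batches, and retain the controls. After 72 hours it should score pairs as giving two, one or no blastocysts. The number of oocytes for sequencing should then be based on a cautious estimate of the two-blastocyst fraction in the preferred medium.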